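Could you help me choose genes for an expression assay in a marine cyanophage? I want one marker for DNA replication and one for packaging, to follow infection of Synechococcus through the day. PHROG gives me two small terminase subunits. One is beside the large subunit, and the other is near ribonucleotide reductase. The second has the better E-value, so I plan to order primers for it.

Use the copy beside the large subunit. A better E-value cannot show that a family was named correctly, and your other candidate might track nucleotide supply. That is the likely story for Kuttervirus phrog_800, whose terminase label conflicts with both its neighbors and its deoxynucleoside kinase structural matches.

Search both proteins' profiles against pdb70, looking for probability above 80%, E-value below 1e-3 and broad coverage. If the distant copy matches an enzyme that fits its neighborhood, rename it as putative and document the old label. Otherwise, mark it uncertain, since position alone cannot settle this.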